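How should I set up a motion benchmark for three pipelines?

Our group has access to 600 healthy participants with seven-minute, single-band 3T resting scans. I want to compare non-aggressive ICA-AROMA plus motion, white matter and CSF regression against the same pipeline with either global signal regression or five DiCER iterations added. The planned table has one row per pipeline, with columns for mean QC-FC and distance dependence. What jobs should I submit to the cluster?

Submit about ten ICA-AROMA runs per participant, each with a different random start, and carry every run through all three pipelines.

ICA converges on different components from different starts. In scans like these, that changes mean QC-FC and distance dependence even in a large cohort. Variation is lower, though still present, with your basic regression pipeline. Global signal regression makes distance dependence more variable. DiCER widens the spread too, and five iterations can roughly double the range of mean QC-FC and reverse its sign between runs. A table built from one run can therefore suggest a ranking that the next would overturn, and fixing the seed simply preserves that one table.

1. Preprocess once, and settle the exclusions for all jobs.
2. Run the ICA-AROMA repeats, each with a fresh decomposition and its own output folder.
3. Branch each repeat into your three pipelines, completing nuisance regression, any global signal regression or DiCER, filtering and connectivity estimation. Ten repeats give thirty sets of cohort matrices, which you should keep separate.
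4. In each set, correlate every edge with mean framewise displacement across participants. These are the QC-FC values.
5. Average them over edges for mean QC-FC, and correlate them with the distance between region centres for distance dependence.
6. For each pipeline, take the mean, minimum and maximum of both measures across repeats.

Whether DiCER magnifies differences from ICA or contributes variation of its own is unsettled, but this design captures the spread either way. The repeats show how far a result moves, without making any individual run steadier.

Request roughly ten times your original denoising allocation, fill every cell with a mean and range, and claim an advantage for a pipeline only where it persists across the repeats.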